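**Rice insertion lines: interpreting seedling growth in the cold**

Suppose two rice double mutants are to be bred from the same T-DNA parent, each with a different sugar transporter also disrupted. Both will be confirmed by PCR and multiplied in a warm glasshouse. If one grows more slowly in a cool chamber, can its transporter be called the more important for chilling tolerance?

**Possible problem.** The lines may differ around their shared insertion. Arabidopsis *mdh1.1* relatives can have or lack an adjacent duplication spanning dozens of genes. Insertion PCR and routine growth miss it, while in short days and low light it coincides with small, pale plants. That is a solitary case, and whether rice stocks do likewise is an open question, so check yours directly.

**What to do.** Raise the parent stock alongside wild type in the cool chamber and look for distinct classes among individual seedlings. Uniform growth does not rule out a structural difference.

Most importantly, sequence both double mutants with long reads, reconstruct the shared locus, and look for raised coverage on each side. Results from the parent or from one double cannot stand in for the other.

Then remake the slower genotype using an independent allele of the shared gene, to test whether slow growth depends on the original stock.

**Decision.** Rank the transporters if the loci agree, neither line has an additional rearrangement, and the defect reappears. Failing that, derive fresh lines.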